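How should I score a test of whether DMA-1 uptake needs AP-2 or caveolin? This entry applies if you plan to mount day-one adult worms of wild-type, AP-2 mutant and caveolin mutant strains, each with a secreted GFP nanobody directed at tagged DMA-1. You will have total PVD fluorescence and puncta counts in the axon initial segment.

Receptor turns green on meeting nanobody outside the cell and can remain green after entering it. Expect both readouts to fall without AP-2 and neither to fall without caveolins. Loss of internalized label is the probable cause, but it isn't proven.

Compare receptor expression, cell-body retention and nanobody secretion, since poorer supply or delivery could also dim the neuron. If these match, selective loss of green from RAB-7 endosomes supports reduced uptake. Score that loss instead of looking for brightening, and use a surface-restricted assay for surface amounts.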